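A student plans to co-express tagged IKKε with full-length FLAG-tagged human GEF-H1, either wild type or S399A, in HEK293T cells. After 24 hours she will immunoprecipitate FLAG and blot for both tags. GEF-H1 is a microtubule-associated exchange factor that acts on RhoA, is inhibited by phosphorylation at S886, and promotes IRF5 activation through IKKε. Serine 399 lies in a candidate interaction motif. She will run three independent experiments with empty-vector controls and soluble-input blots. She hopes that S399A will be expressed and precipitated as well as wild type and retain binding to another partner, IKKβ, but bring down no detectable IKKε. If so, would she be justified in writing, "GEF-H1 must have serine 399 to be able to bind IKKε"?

The controls deal with the familiar ways of losing a band. Soluble inputs and equal FLAG recovery would exclude a scarce or insoluble mutant, empty vector would expose IKKε sticking to the beads, and three experiments would make a handling accident unlikely. Retained IKKβ binding would argue against wholesale misfolding. The hoped-for result would therefore show convincingly that the substitution reduces association with IKKε in these cells.

The proposed sentence goes further, saying that the protein is incapable of binding without this serine. That requires the mutant to have had a fair opportunity to bind, so it matters what happens during the 24 hours before lysis. Full-length GEF-H1 is regulated by the cell, moving between an inhibited, S886-phosphorylated, microtubule-associated state and a released, active one. If IKKε prefers one state, a substitution that shifts the balance could eliminate the band while leaving the binding surface usable. Residue 399 lies in the catalytic DH domain, so altered RhoA signalling that feeds back on GEF-H1 is one plausible route.

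Would the controls reveal this? Soluble input addresses gross sequestration, but inhibited and active protein can look identical on a FLAG blot. IKKβ would help only if it shared IKKε's preference for a particular state, and nothing stated establishes that. The candidate motif makes a direct contact plausible, but that is the hypothesis under test. A lost contact and a change in regulation thus predict the same blots, and under the second, GEF-H1 lacking serine 399 might bind well once inhibition was relieved. That possibility is unmeasured, but it would make her sentence false.

It can be tested by running S886A and S399A/S886A alongside the existing constructs. Restored binding in the double mutant would show that serine 399 is dispensable. Continued failure, with S886A alone binding well, would strengthen the case for a requirement, although weak binding could still be lost during washing.

She would not be justified in using the sentence as drafted. I recommend adding that pair of constructs and reporting the original result as, "The S399A substitution reduced co-immunoprecipitation of IKKε with GEF-H1 to undetectable levels in HEK293T cells, while association with IKKβ was retained."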